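The pipette of a scanning ion-conductance microscope hovers lower over strongly charged surfaces. A weakly charged film on such a surface therefore reads too thick. Averaging scans at opposite voltages sounds like a cure, but leaves the error, because the gap shrinks for either sign of charge.

Air-exposed lung cultures pose a similar problem. Matching the nanoparticle dose leaves the depth of their surface liquid unmatched, and a deeper layer possibly delays crossing, for which the cells get blamed. In each case, a sensible precaution leaves another contributor untouched.

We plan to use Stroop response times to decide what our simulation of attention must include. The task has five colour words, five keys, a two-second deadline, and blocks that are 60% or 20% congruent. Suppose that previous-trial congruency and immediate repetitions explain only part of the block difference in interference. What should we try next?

We would be interpreting a remainder after a partial correction. Such remainders retain every influence that the correction missed. Previous-trial adjustment is our voltage averaging, and word–response repetition is our charge or liquid depth. Repetition favours congruent trials in the 60% block alone, so we might build in sustained control or cumulative learning needlessly.

The specific suspect is known from memory research: a word retrieves whichever response it last received, often several trials ago. That can explain the entire block difference, although it has not done so in every lab. Unlike depth, it can be reconstructed afterwards, so check the logs.

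1. Before exclusions, locate each word's last occurrence within participant and block, whatever its ink.
2. Code +0.5 if that response equals the one now required, and −0.5 otherwise.
3. Drop first appearances, and trials with errors on the current, previous or last-occurrence trial.
4. Fit congruency by block on the same trials, with and without this code.
5. If the interaction vanishes, start the simulation with latest-episode retrieval. If it remains, keep both control and contingency learning as candidates.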